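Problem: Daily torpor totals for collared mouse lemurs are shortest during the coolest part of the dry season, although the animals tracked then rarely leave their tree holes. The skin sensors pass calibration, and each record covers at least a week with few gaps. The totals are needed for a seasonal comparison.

Scoring usually takes the modal or pre-departure temperature as normal. Both can be cold in heavy torpor users, which lowers the threshold and conceals bouts. Rescore using each lemur's whole-record 80th percentile minus 3°C. Then inspect the plotted trace to verify that this percentile reaches the warm periods. It will miss them unless they exceed about a fifth of the readings, and totals from such animals should be labelled as minimum estimates. The rule is unvalidated in lemurs, so test whether other percentiles and margins change the seasonal pattern.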